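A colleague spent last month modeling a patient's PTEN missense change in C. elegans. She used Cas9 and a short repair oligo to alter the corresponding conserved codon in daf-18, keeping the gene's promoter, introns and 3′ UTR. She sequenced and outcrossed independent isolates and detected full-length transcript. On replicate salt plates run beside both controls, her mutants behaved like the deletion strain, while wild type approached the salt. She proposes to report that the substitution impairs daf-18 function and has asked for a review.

Her interpretation is sound. A null-like result deserves special suspicion when a human cDNA has replaced the worm reading frame between the native promoter and 3′ UTR. Such an insert can make mRNA and still fail to rescue, although the protein works from a different single-copy construct. She, however, changed one codon in the worm's own gene. There is no foreign cDNA whose expression needs validating, and wild type already shows that this gene structure supports the behavior. Adding GFP::T2A and an unc-54 3′ UTR would serve no purpose.

She should finish the usual analysis. For each plate, she should subtract the control-zone count from the salt-zone count and divide by their sum. She should then compare each isolate with the same-day controls, using plates as replicates, and report the differences with confidence intervals.

The report can call the substitution a loss of function in this assay. That supports a damaging effect at the equivalent human position, while leaving open whether stability or activity is affected.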